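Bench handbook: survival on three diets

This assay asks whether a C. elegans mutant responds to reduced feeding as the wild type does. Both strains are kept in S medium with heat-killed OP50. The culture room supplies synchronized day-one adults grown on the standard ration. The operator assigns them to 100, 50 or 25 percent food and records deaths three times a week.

Heat-killed food can leave larvae so little margin that halving it causes dauer arrest. These animals arrive as adults, so dilute as planned.

1. Wash the worms, because leftover food would raise the lower rations.
2. Distribute them randomly at equal density, so that the groups start alike.
3. Begin all three diets immediately. Adults cannot enter dauer, so no larval pilot is needed.
4. Exclude progeny and score survival as usual, so that each curve follows the original cohort.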